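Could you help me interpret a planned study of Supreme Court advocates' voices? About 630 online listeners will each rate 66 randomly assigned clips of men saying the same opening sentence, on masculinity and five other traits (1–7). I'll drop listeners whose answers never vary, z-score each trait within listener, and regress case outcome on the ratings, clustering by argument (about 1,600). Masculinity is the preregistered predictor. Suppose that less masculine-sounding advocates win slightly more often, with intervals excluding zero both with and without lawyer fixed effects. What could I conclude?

The design yields about 41,600 ratings per trait, or roughly 26 per argument, so the question is what a small association in those ratings represents.

One concern is that z-scoring gives listeners who use a narrow range as much weight as those who use the whole scale. To create an association, however, that weighting would have to be related to which clips belong to winners. Clips are randomly assigned, and 66 give a reasonably stable mean and standard deviation for each listener. Standardizing also preserves each listener's ordering of the voices. It may shift the coefficient's size or add some noise, but it is very unlikely to manufacture the effect or reverse its sign. Dropping invariant listeners removes no information about that ordering.

A more substantial issue is what travels with a voice. The identical sentence removes differences in wording, and lawyer fixed effects remove stable differences such as talent and usual pitch. The within-lawyer estimate, however, comes from repeat advocates sounding different on different occasions, which could reflect age, confidence in the case, recording conditions or the side represented. Petitioners win roughly 60 to 70% of cases and speak first, so even a modest vocal difference between sides could contribute to a slight effect. Adjusting for side and term would help explain the association, although case strength would remain unmeasured.

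The supported conclusion is that, among these male advocates, sounding less masculine in the opening sentence is associated with a slightly higher chance of winning, and that fixed differences between lawyers do not fully explain this. Preregistration protects it from the charge of picking one trait out of six. The coefficient is per within-listener standard deviation, and noise in individual ratings will tend to understate the slope for consensus masculinity. The result would not establish that justices respond to the voice, or that changing it would win cases.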